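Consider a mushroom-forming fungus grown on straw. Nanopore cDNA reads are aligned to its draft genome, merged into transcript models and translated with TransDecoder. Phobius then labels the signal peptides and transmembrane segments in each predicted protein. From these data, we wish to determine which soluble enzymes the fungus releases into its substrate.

Each transcript carries an untranslated leader, and genome alignment does not reveal where that leader ends. If no in-frame stop intervenes, TransDecoder can extend the protein to an earlier start codon or the transcript's edge, adding k false residues.

A signal peptide's hydrophobic core, truly at position h, then appears at h + k. Phobius expects signal peptides at the N-terminus, so increasing k favors a transmembrane call. Filtering at this point loses the enzyme.

The true start must be a methionine preceding the core, and the closest is a natural candidate. It follows that we should screen all reading frames for negatives with an early helix, delete everything before that methionine, and rerun Phobius. Only a newly appearing signal peptide justifies the edit. Without a methionine, the sequence remains unresolved. Flagged rescues join the first positives before proteins with remaining helices are removed.

This argument fixes no cutoff, so try 70 residues and expand if rescues persist there. Nor does it exclude real anchors, so check homolog starts, conservation of the deleted residues and a second cleavage predictor.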